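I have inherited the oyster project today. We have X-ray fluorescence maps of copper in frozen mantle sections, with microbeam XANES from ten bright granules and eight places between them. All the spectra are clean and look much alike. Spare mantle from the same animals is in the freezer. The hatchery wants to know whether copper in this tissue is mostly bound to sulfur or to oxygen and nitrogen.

Why are those eight spectra so clean? A microbeam needs a fair amount of copper, so the places between granules may themselves be moderately enriched. Their resemblance to the granules would then tell me nothing about the faint tissue, which could hold most of the copper on another ligand.

What I need most is bulk XANES to set against the granule spectra. I will run the spare mantle frozen, to limit rebinding, and fit everything with one set of standards and one energy calibration. Then I will try to rebuild the bulk spectrum from a mixture of the point spectra. If that works, my worry fades. If it fails, we may have missed a pool or altered the copper during preparation, and a broad beam on intact mantle should help me tell which.

Meanwhile, I can place all eighteen points on the map's intensity histogram, allowing for thickness, and label them high, moderate or low. For now, the hatchery gets results for those locations, with binding in the whole mantle marked as undetermined.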